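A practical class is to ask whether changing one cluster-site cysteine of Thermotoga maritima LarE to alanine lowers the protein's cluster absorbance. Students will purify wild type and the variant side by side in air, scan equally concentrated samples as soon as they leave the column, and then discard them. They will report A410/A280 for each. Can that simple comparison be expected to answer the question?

Absorbance at 410 nm follows cluster content, while absorbance at 280 nm mainly follows protein. Their ratio therefore tracks cluster per protein, and R = (variant A410/A280) / (wild-type A410/A280) expresses the spectral defect.

Anaerobic reconstitution brings R close to 1 for LarE single variants, concealing the defect. These samples, however, go directly from column to cuvette, so that step never enters the measurement. At this stage R is about 0.5, and one substitution is enough to show the difference. Run the comparison as planned and report the lower as-purified absorbance.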